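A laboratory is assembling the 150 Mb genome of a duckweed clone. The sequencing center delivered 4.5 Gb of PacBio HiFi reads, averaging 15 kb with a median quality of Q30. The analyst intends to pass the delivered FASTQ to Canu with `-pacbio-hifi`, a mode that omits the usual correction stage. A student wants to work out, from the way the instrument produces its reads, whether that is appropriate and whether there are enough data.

Begin with one pass of the polymerase along an insert. It produces a sequence with an error rate e of roughly 0.1. Two such reads from the same locus have largely independent errors, so they disagree at a rate of about 2e, or one position in five. That noise obscures the differences between repeat copies, which explains why Canu corrects single-pass reads before assembling them.

With those noisy reads, it matters which program does the correcting. Putting CONSENT in place of Canu's stage can leave a large genome fragmented and partly missing, so raw input is the default.

These reads, however, are HiFi. The polymerase has circled each molecule repeatedly, and the passes have been combined into a consensus. No outside program has corrected reads against one another, and Canu has a mode designed for exactly this input. The ordinary procedure follows.

1. Convert quality to error with e = 10^(-Q/10). At Q30, e is 0.001.
2. Estimate disagreement between overlapping reads as 2e, or 0.2%. This is already low enough to make the noisy-read correction stage unnecessary.
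3. Calculate depth as total bases divided by genome size. Here, 4,500 Mb divided by 150 Mb gives 30x, a normal depth for HiFi assembly.
4. Run `canu -p duckweed -d asm genomeSize=150m -pacbio-hifi reads.fastq.gz`. This mode compresses homopolymers, where many remaining errors lie, and applies suitably strict overlap thresholds.
5. Compare total length and length in contigs over 50 kb with 150 Mb. If the assembly is much larger, look for separately assembled haplotypes and purge duplicates as needed.
6. Map the reads back to inspect joins, and assess base accuracy and gene completeness.

The data are sufficient, and the analyst should proceed as intended.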